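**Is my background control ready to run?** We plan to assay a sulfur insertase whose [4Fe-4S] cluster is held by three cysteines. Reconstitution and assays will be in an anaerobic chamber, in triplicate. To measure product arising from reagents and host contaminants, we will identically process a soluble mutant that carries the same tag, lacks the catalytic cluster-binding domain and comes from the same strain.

**Best answer:** Oxygen is the usual worry, but your chamber covers that.

You are letting a disabled protein define zero, which is risky whenever a damaged part can still work. Immunologists meet this when a point mutant of a peptide-presenting protein, meant to be invisible, still activates T cells. Likewise, an insertase missing one cysteine ligand can show about two-thirds of normal activity after reconstitution, probably because excess iron and sulfide refill the site. Such variants need earlier spectra and comparison with double and triple substitutions.

But refilling requires a site, and your mutant has lost the entire domain. It has no weakened catalytic centre to revive. Process it alongside wild type, load equal molar amounts, and subtract its signal as planned.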